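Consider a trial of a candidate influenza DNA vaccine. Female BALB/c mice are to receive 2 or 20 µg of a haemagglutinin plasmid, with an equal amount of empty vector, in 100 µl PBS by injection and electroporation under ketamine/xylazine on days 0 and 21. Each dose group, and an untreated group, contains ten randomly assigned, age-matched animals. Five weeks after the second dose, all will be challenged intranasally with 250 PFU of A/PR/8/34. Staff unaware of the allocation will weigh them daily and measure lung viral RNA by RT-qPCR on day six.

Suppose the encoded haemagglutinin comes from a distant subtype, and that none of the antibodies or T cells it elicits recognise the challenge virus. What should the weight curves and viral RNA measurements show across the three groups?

Weight loss reports illness, chiefly reduced eating and drinking during lung inflammation, while RT-qPCR reports viral RNA, whether infectious or not. Without antibodies or T cells that recognise PR8, vaccinated mice must mount a primary response just as untreated mice do. Any difference would need another source.

One candidate is innate stimulation, since plasmid DNA and electroporation injury induce interferon and inflammation, which the untreated group never experiences. To alter either readout, however, this would have to restrain a virulent virus in the lung five weeks later. The response is mostly local to the injection site and subsides over days to a couple of weeks, so appreciable protection from at most 40 µg of DNA per dose is unlikely. Residual inoculum could also contribute RNA, but 250 PFU is negligible beside six days of replication.

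All three groups should therefore show essentially overlapping weight curves, with loss beginning around days two to four and reaching roughly 15 to 25% by day six, depending on the stock's potency. Some animals may reach humane endpoints. Lung viral RNA should be similarly high throughout, with no benefit from vaccination and no trend between 2 and 20 µg.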